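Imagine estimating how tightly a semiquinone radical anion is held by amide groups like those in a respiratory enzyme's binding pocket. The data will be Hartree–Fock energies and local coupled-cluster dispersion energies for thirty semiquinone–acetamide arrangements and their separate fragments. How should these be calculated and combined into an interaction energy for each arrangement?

Dispersion comes from correlating electrons in a restricted determinant, and barely changes with the reference. The Hartree–Fock term comes from an independent subtraction, so reusing that determinant is optional and can cost accuracy. Hence, by default, add quasi-restricted dispersion to the counterpoise-corrected unrestricted value, E_UHF(pair) − E_UHF(anion) − E_UHF(amide).

UHF's advantage is known for halobenzene cation–water complexes, but not for anions. Examine ⟨S²⟩, as limited evidence suggests strong contamination can reverse it. Always compare UHF, ROHF and quasi-restricted totals against converged CCSD(T) for one arrangement. Retain UHF if accurate enough, take a clearly closer alternative, or use full DLPNO-CCSD(T) if none works.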